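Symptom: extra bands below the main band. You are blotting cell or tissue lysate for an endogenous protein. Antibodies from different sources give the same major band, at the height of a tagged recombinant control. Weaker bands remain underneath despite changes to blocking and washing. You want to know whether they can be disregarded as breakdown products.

**Possible cause:** One of the weak bands may be your protein. Overlapping immunogens can give different antibodies the same strong cross-reaction, and a tag can slow the control enough to match it. Shortening the exposure could then erase the only genuine signal.

**Main check:** Run verified knockout or knockdown lysate beside an equal amount of parental lysate. Score every band with every antibody, including one raised against an unrelated part of the protein.

**Position check:** Probe empty-vector, untagged and tagged transfections with an antibody to the protein. Distrust any endogenous candidate above a longer, similarly modified tagged construct.

**If no clean knockout exists:** Enrich the target and include a species that differs within one immunogen. Expect the candidate to be missed by that antibody but detected through a conserved region.

**Decision:** Keep the band that tracks depletion, reacts with independent antibodies and matches the untagged product. Mark those surviving effective depletion as probably nonspecific. Documentation of this problem is sparse, so let your controls decide, and leave untested bands unassigned.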